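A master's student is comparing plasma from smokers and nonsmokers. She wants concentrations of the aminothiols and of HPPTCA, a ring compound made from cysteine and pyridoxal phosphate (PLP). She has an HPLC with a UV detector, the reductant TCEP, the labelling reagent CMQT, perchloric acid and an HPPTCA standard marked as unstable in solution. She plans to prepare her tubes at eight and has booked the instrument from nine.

Question 1. Does her booking suit both kinds of analyte?

It suits only the aminothiols, which CMQT labels in minutes. HPPTCA's sulfur is enclosed in a ring that probably opens in acid, allowing unused CMQT to capture it. The resulting peak climbs for about five hours at room temperature and then holds for at least 48 hours. At nine she would see normal cysteine but little HPPTCA. Early samples would read low against mature calibrators, and early calibrators would make later samples read high. She should rebook for the afternoon.

Question 2. How should she carry out the measurement?

She incubates 50 µL of plasma for 15 minutes with 50 µL of 0.2 M phosphate (pH 7.4) and 5 µL of 0.25 M TCEP. Next come 10 µL of 0.1 M CMQT and, after five minutes, 10 µL of 3 M perchloric acid. Crucially, the mixture then spends five hours on the bench, still acidic and containing its excess CMQT.

She centrifuges it (12,000 × g, ten minutes, 4 °C) and queues the supernatant at room temperature. An eight-minute C18 gradient of 11–40% acetonitrile with 0.1 M trichloroacetic acid (pH 1.7) elutes HPPTCA ahead of the thiols, with detection at 355 nm.

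Identically treated pooled plasma, spiked at 1–100 µM and corrected for endogenous signal, provides the peak-height calibration. Her stock keeps for four hours at most, dark at 4 °C. Percentage recovery equals 100 × (spiked result − unspiked result) / added concentration.

Question 3. How can she trust the peak?

Because the timing has only one laboratory behind it, she locates the plateau with hourly injections and another the next day, repeating this if temperature, acidity or reagent excess changes. Cysteine, cystine and PLP run individually should leave that position empty. Ultrafiltrate pretreated with sodium hydroxide should lose the peak and gain cysteine.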